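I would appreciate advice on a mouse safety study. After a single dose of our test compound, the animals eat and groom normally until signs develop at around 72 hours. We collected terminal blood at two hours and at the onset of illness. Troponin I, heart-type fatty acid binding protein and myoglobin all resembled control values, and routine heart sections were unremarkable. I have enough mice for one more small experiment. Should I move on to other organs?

What stands out is the 70-hour gap between your bleeds. Cardiac markers can climb while mice seem healthy and return to baseline by the time they sicken, although the damage remains. Your first sample may have preceded release and your second may have followed it. Routine sections can miss such injury too, so your negative applies only to those two times.

Spend the remaining mice at about 24 and 48 hours, adding 6–8 hours if numbers allow. Keep both main times, because troponin drops after 36 hours in some hands and is still clearly high at 48 in others.

Give each time its own vehicle group, bled the same way and preferably without cardiac puncture. Look for agreement among markers, but favour troponin, since the other two also leak from skeletal muscle. Save heart tissue in glutaraldehyde for electron microscopy, and do not let normal histology or echocardiography cancel a troponin rise.

The evidence for these hours is thin, and your compound may differ. When animals become available, check with a time course spanning 2–72 hours.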